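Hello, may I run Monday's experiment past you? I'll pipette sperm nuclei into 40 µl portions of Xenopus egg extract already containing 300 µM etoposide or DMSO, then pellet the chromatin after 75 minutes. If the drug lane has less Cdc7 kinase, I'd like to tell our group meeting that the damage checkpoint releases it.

Such lanes arise in Xenopus extract when sperm meet this dose from the start: nuclei stay small and carry less Cdc7, even with the checkpoint blocked. A faint band therefore can't establish your claim.

Experience varies between labs, so test your batch. Add drug or DMSO at 0 and 30 minutes in separate tubes, each with and without 5 mM caffeine, a checkpoint inhibitor. Compare Cdc7, a checkpoint marker and 90-minute nuclear size. If only immediate treatment causes the defects and delayed treatment still triggers the checkpoint, switch to 30 minutes.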